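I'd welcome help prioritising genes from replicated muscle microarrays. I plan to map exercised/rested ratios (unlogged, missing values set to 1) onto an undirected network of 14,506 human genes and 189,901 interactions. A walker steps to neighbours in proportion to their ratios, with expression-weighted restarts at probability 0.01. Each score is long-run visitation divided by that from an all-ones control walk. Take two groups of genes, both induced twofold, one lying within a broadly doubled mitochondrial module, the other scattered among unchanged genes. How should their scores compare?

We can work out what visitation responds to by setting restarts aside for a moment. On an undirected network, the long-run traffic along an edge is proportional to the product of the ratios at its two ends. A gene's visitation is therefore proportional to its own ratio times the sum of its neighbours' ratios. In the control walk, visitation is proportional to its number of neighbours. Dividing gives us its own ratio times its neighbours' mean ratio, multiplied by a constant shared by all genes.

A doubled gene among doubled neighbours thus gets 2 × 2 = 4, while a doubled gene among unchanged neighbours gets 2 × 1 = 2.

Could the dense wiring of mitochondrial genes give that advantage by itself? If we remove the coordinated induction and leave just one of them doubled, it gets 2, like any scattered gene, because the control cancels degree. Could restarts erase the difference? They occur about once per hundred steps, so they would matter greatly only if the module were isolated enough to hold a walker for a comparable time. That is unlikely in a network averaging about 26 neighbours per gene.

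What could hide the signal is neighbours sitting at 1, whether they are unchanged genes outside the module or missing measurements. If a fraction f of neighbours is doubled, we get 2(1 + f). With half doubled, we still have 3 against 2, so this dilutes the advantage without reversing it.

We should expect the module genes to score higher, approaching twice the scattered genes' scores in the module's core and less at its edges. That suits prioritising coordinated responses. Keep the original ratios beside the scores, since an unchanged gene surrounded by doubled neighbours will score about the same as a doubled gene surrounded by unchanged ones.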